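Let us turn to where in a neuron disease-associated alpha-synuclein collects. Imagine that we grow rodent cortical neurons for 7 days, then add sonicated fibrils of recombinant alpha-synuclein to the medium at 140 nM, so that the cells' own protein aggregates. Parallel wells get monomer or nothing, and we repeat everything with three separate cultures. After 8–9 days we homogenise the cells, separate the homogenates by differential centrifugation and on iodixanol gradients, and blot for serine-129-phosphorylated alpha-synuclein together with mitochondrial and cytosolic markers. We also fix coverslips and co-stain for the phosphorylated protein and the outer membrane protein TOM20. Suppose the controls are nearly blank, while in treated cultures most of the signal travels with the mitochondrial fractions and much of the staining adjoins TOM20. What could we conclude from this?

Aggregated protein can sediment under its own weight, so we might find it in a mitochondrial pellet even if it had never touched a mitochondrion. Had we used differential centrifugation alone, that would leave the question open. For it to explain all our results, however, free aggregates would also have to follow the mitochondrial markers through iodixanol, where protein assemblies generally band at higher density than these organelles. They would then have to lie beside TOM20 by coincidence in cells that we never homogenised. Since the methods have different weaknesses, their agreement makes this explanation unlikely.

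We can also ask whose protein we are seeing. The recombinant fibrils went in unphosphorylated, so the signal reflects modification within cells, largely of recruited endogenous protein, and the nearly blank controls tie it to seeding.

We therefore conclude that, 8–9 days after seeding, phosphorylated alpha-synuclein collects preferentially on or immediately beside mitochondria in these neurons. Whether it binds the outer membrane directly, and whether it harms the organelle, are questions for our next experiments.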